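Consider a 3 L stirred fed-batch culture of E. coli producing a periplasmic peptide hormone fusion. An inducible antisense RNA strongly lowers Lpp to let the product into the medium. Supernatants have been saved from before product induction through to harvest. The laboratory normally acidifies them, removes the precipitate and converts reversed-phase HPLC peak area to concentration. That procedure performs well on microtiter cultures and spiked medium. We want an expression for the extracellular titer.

Equating peak area with titer could understate production almost completely. These cells shed outer membrane vesicles, so write the total concentration as T = F + V, where F is free peptide and V is enclosed peptide. Enclosure is the likely explanation for such losses, though it remains unproven.

If acid liberates a fraction e of V, and free peptide is recovered with efficiency r, HPLC reports H = r(F + eV). A spike measures only r. When V dominates and e is small, H approaches zero despite excellent spike recovery. Microtiter results cannot supply V or e for a reactor.

We therefore need a measurement independent of e. Heating whole supernatant in SDS dissolves the membranes, provided no acid precipitation, filtration or ultracentrifugation has already removed them. Run dilutions on a Coomassie-stained Tricine gel with purified standards and a preinduction control. Within the linear range, T in g/L equals micrograms of intact peptide divided by microliters of original supernatant loaded.

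H may replace T only when they agree within replicate error early, midway and late in the run.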